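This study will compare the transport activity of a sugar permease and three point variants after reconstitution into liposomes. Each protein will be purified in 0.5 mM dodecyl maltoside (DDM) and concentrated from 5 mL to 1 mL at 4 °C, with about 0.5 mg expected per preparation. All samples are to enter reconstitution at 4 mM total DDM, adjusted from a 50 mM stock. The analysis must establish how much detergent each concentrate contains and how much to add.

We will concentrate every preparation in a 50 kDa polyethersulfone Vivaspin, subject to its retaining the permease, and base all additions on measured detergent. Protein-free 0.5 mM DDM passes this device freely, whereas a spin of this extent roughly triples it in a 50 kDa cellulose Amicon or a 30 kDa Vivaspin. Inferring retention from micelle mass and cutoff could therefore leave the free detergent estimate severalfold wrong, and mixing devices could make a detergent difference look like an effect of mutation.

Calibration. Buffer without protein will be concentrated fivefold at 4 °C from 0.5 mM DDM. Feed and retentate will be analyzed by proton NMR with 1 mM DSS. Concentration will equal the per-proton integral ratio of the 5.34 ppm maltoside signal to DSS, multiplied by 1 mM and by the dilution factor. Samples will be kept above the detection limit of about 0.2 mM.

Initial estimate. The retention factor will be cf = (final − initial) / [(n − 1) × initial], with n the fold concentration, so that zero denotes free passage and one denotes full retention. Free DDM in matching runs will be estimated as initial × [1 + cf × (n − 1)] and multiplied by retentate volume. Bound DDM, usually less than 2 g per gram of protein, will be added in molar units. For 0.5 mg of permease, that allowance runs to about 2 µmol.

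Confirmation. One wild-type concentrate will be assayed, since protein or lipid may modify retention. Where estimate and assay disagree, the assay will take precedence and the estimate will be revised.

Adjustment. Stock volume in mL will be (4 mM × retentate volume in mL − µmol present) / 46 mM.

Deviations. Any change of device, starting detergent concentration, fold concentration or temperature will require a new buffer spin, and affected samples will be adjusted only after that measurement is available.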